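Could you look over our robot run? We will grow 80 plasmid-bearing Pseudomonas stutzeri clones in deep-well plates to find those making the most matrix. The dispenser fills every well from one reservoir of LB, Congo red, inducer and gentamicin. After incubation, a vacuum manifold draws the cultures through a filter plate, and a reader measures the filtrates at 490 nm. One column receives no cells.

Take gentamicin out of the reservoir. It can precipitate Congo red, and a filter that catches those particles makes them look like matrix-bound dye. Your empty column cannot reliably correct for this, because cells may change the amount precipitated.

Use selection in the starter plates, then pellet the cells and resuspend them in antibiotic-free LB. Inoculate at equal density, leaving gentamicin out of all assay wells, including controls. The size of this error has not been established, so check it by incubating and filtering sterile dye medium with and without the drug.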